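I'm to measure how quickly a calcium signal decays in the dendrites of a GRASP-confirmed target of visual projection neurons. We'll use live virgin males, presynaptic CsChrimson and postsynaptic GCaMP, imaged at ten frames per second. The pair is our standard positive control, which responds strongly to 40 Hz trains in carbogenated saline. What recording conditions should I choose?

This is one connection observed amid a whole brain's activity, so I should ask whether competing input could hide it. Inhibition can flatten a working pathway's response completely. With a silent pair, I'd withhold judgment until I had reimaged after 15 minutes in 150-300 µM picrotoxin and 50 µM CGP54626, alongside similarly treated controls.

That mistake starts from a missing response, though, and this pair gives a clear one without drugs. Whatever inhibition is present leaves me a signal to measure, so ordinary carbogenated saline will do.

I'll give four 5 s trains of 10 ms red pulses at 40 Hz, letting fluorescence return to baseline between them. Then I'll average the dendritic ΔF/F within each fly and measure its decay from light offset.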